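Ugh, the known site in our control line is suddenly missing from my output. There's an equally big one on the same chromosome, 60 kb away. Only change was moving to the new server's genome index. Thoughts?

That's very likely the same site with different coordinates, because the new index is a different genome build. Going between hg19 and hg38, for example, can easily shift a position by 60 kb, and the matching abundance fits.

The quickest check is to compare chromosome lengths in the old and new BAM headers with samtools view -H. Chromosome 1 is 249,250,621 bp in hg19 and 248,956,422 bp in hg38, assuming this is human. If the builds differ, run the old coordinate through UCSC liftOver and see whether it lands on the new one.

What you do next depends on the result:

- If it lifts over to the new position, nothing is wrong with the line. Either point the pipeline at the old reference or update your expected coordinate. A leftover difference of one base is usually just zero-based versus one-based numbering.
- If the build is the same, or liftOver doesn't explain it, the reads may be going to a nearby duplicated sequence. Different masking or alternate contigs can change which copy wins. Look for low mapping quality, and BLAT the genomic flank to see whether it hits both places. If so, rebuild the index from the old FASTA, and let your validated junction PCR or a longer flank decide which copy is real.

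If it's still unclear, run an old control FASTQ through the new setup. If the site moves there too, the cause is definitely computational. Only if the old data stay put would I check the sample's identity by junction PCR.

Before trusting the rest of the run, make sure your gene annotations and any blacklists match the new index, because a mismatch gives wrong nearest genes without any error. Other sites will have shifted by different amounts, so realign older samples before comparing them, rather than applying a 60 kb offset. Recording the build and FASTA checksum with each output will catch this next time.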